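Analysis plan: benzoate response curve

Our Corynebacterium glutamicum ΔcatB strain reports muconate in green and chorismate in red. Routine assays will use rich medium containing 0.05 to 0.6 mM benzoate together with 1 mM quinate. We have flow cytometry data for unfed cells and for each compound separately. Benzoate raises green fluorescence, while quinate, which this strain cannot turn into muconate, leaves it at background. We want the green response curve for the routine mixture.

The natural first choice is to reuse the benzoate-only curve, but expect it to run low. Although silent alone, quinate amplifies the benzoate response through a route requiring QsuB, which sends its carbon toward protocatechuate.

At each unsaturated benzoate dose, we will measure mean green fluorescence with neither compound, each alone and both. We will calculate E = (F_both − F_quinate)/(F_benzoate − F_none), counting values above 1 beyond biological replicate scatter as enhancement. The routine curve will come from the mixed feeds. Repeating all four conditions after deleting qsuB should bring E near 1.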